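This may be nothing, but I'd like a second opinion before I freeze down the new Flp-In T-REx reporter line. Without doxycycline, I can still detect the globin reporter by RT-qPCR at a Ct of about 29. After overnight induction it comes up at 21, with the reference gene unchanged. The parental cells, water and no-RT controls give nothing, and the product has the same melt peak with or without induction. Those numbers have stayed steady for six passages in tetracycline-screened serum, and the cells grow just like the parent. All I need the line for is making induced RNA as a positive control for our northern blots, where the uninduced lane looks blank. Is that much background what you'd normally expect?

Yes, that's normal background for a Flp-In T-REx line. The Tet repressor never silences the promoter completely, and RT-qPCR readily picks up the trickle, especially with a stable RNA such as globin.

Your eight-cycle shift corresponds to roughly 250-fold induction, assuming efficient amplification, so the uninduced level is only about 0.4% of the induced one. That is good regulation and fits the blank northern lane. The clean controls and matching melt peak point to a little real transcript, and six steady passages with normal growth suggest that it isn't troubling the cells.

For making a northern positive control, this leak makes no difference. Go ahead and freeze the line down.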